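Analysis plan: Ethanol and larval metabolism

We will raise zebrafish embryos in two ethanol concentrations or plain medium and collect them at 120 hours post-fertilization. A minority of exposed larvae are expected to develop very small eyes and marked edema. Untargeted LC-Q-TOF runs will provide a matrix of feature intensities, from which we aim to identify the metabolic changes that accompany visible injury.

Only some exposed larvae will be severely affected. Such animals differ metabolically from the others, so pooling would blur the contrast we seek. One larva can also yield roughly as many filtered features as ten.

Because laboratories disagree on coverage, we will first run about five singles and five ten-larva pools from one clutch, each type with blanks, repeat injections and dilutions, comparing passing features and precision. If singles retain our required metabolites with acceptable variation, each replicate will be one individually scored larva. Otherwise, it will be the smallest adequate pool sharing a phenotype.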